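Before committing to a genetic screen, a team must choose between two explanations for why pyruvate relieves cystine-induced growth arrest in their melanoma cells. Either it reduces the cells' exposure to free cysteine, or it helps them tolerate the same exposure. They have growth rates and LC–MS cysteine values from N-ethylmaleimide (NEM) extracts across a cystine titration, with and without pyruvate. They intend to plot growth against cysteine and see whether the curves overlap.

Suppose growth depends only on free cysteine: G = g(free). Pyruvate binds some cysteine reversibly, and NEM releases it by consuming the unbound form. The plotted value is therefore x ≈ free + bound, giving G ≈ g(x − bound). Pure sequestration shifts the pyruvate curve rightwards and looks exactly like tolerance, which would misdirect the screen.

The horizontal axis needs a quantity that excludes the bound term. In intact cells, unbound cysteine reacts irreversibly with triose phosphates to give 1DC and 3GC. Approximately, conjugate abundance equals accumulated production minus losses, and production scales with free cysteine times triose phosphate.

Repeat the titration with one harvest time, extracting in 80% methanol and omitting NEM. Quantify both conjugates by HILIC–MS against labelled standards, using equal cell volumes. Set x = (conjugate/standard) ÷ (control conjugate/standard), and replot growth.

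Curves that now coincide support reduced exposure, whereas a remaining gap suggests additional protection. Either reading requires comparable triose phosphates and conjugate export, so measure both. Because this surrogate has had little testing, first confirm that it climbs along the cystine titration.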